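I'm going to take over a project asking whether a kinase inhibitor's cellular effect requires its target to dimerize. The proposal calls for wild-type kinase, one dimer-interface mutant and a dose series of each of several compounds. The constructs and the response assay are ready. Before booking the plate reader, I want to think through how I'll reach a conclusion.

Rushing this would mean crediting any drop in potency to lost dimers, when the mutant might simply hold the drug less well. An interface mutation can weaken binding of some inhibitors while sparing others. I don't know whether mine does, so checking one compound won't cover the rest.

I'll titrate every compound against both purified kinase domains in a tracer-displacement assay, lowering the protein concentration if IC50 values sit near it. I'll determine the tracer Kd separately for each protein and, with little depletion, use Ki = IC50 / (1 + [tracer]/Kd).

I also need to see the dimers disappear, because a drug can still dimerize an interface mutant. That means running cellular dimerization BRET alongside the response assay at matching doses.

With binding intact and dimers gone, a lost response argues for dependence and a retained one for independence. If binding drops, I'll try doses verified to saturate both proteins in cells, then another compound or mutant. If nothing passes, I'll describe the responses and leave the requirement undecided.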